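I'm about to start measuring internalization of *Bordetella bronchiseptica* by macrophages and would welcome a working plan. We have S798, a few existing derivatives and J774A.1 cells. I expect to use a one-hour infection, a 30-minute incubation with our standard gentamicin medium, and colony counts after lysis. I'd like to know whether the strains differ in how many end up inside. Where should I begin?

Begin by finding out how much gentamicin kills your inoculum in the time allowed. Standard medium usually contains 100 µg/mL, whereas wiping out S798 in 30 minutes takes closer to 1 mg/mL. That estimate hasn't been rigorously established, and the reason for it is unknown. It deserves your attention because wild-type recovery is only about a hundredth of a percent without centrifugation. A trace of extracellular survival can therefore obscure a real strain difference.

1. Prepare four tubes per strain, each holding the complete infection dose in assay medium with no macrophages.

2. Add gentamicin to 0, 0.1, 0.3 and 1 mg/mL, and incubate for 30 minutes.

3. Wash off the drug and plate enough to detect far fewer bacteria than your poorest intracellular yield, ideally the whole sample.

4. Confirm that the untreated tubes give growth, then pick the smallest concentration at which no strain forms colonies. If your standard medium achieves that, stay with it. If even the highest fails, extend the treatment and redo the test.

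5. Infect for one hour at no more than about 100 bacteria per macrophage, and don't centrifuge. Cytotoxic strains can damage membranes, letting gentamicin reach the bacteria you want to count. These conditions seem to keep the cells intact, but that too is anecdotal.

6. Check for yourself by measuring lactate dehydrogenase (LDH) in the medium before lysis, alongside uninfected wells. Recheck it if you lengthen the treatment.

7. Wash, lyse, plate, and divide each strain's recovered count by its inoculum.

The tube test cannot exclude survivors clinging to macrophages. Nor is it certain that 1 mg/mL leaves every internalized bacterium alive, which is a reason to use no more than you need. Compare the strains once a single dose clears them all and LDH is close to the uninfected reading.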